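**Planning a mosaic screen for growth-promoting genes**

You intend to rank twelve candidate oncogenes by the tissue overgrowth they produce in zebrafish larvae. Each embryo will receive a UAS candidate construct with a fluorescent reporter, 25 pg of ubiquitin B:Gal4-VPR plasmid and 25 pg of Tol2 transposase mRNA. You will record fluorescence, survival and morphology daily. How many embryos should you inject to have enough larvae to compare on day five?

**Problem.** A larger batch will not rescue this design. With this promoter and Tol2, even 15 pg of Gal4-VPR plasmid kills essentially all embryos by day five. The driver protein causes those deaths, which you could easily blame on your candidates.

**Solution.**

1. Replace Gal4-VPR with QF-VPR, and move the candidates and reporter from UAS to QUAS. This is the change that matters most. The same activation domain is far less toxic on QF's DNA-binding domain, and early reporter activation is similar.
2. Pilot the driver and reporter without any candidate, at 15 pg and your planned 25 pg of driver. Avoid very high doses, at which QF-VPR also does some damage.
3. Keep the 25 pg of transposase mRNA in the pilot. Without it, even Gal4-VPR plasmid looks harmless.
4. Include a frameshifted driver at the same doses. Losses in that group show what the injection itself costs.
5. Score health and fluorescence through day five, and choose a dose that leaves healthy larvae with a clear signal.
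6. Divide the number of larvae you need per candidate by the fraction of injected pilot embryos that end up healthy and fluorescent. Treat this as the minimum to inject, since candidates may cause losses of their own.

**If you follow up hits in stable lines.** Ubiquitous QF-VPR founders take effort to obtain, and a viable line may be too weak for the job. Measure reporter brightness and candidate expression in each line. Where they fall short, an inducible or tissue-specific QF-VPR driver is the first thing to try.

Rebuild the screen around QF-VPR and QUAS, then set the embryo numbers from that pilot.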